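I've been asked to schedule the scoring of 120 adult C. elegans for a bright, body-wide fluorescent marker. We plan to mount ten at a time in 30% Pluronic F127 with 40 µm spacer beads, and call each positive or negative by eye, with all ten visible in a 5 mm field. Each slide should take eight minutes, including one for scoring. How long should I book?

My count of usable slides seems to rest on one nominal gap, and slight changes in clearance can have outsized effects on motion. Fruit flies, for instance, walk differently when their lid is lowered by a millimetre. Adult worms can still shift about 24 µm in five seconds over these beads, whereas 30 µm beads, roughly halving their thickness, leave 1–2 µm. Labs get mixed results, so anyone needing that stillness should time-lapse their own mounts.

But to cost me slides, movement would have to change a score. A worm that creeps a few hundred microns while I look is still in view, and still either glows or doesn't. I'll keep the 40 µm beads and book 96 minutes for twelve slides, plus setup.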